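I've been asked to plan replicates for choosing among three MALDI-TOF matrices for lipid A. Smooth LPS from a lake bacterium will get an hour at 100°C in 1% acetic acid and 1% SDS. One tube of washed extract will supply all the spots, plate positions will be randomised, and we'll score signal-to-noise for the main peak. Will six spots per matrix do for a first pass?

Uneven response across the plate is the obvious worry, but randomised positions keep it from systematically favouring a matrix.

There is also a comparison resting on one stock treatment, which can handicap candidates with different needs. Stem-cell-derived lung cells, for instance, lose identity markers when grown with the support cells that primary cells require. With lipid A, a strain can resist the usual hydrolysis, needing about fourfold acid, SDS and time, and so be misrepresented beside its relatives.

For that bias to arise, though, different materials must enter the acid. Mine is a single extract, divided afterwards. Whatever fraction is released, all three matrices receive the same molecules, so unequal cleavage cannot order them.

The variation I need to sample comes from spotting and crystallisation. I'll hydrolyse as written, lay down six spots per matrix, and compare the means and their spread.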